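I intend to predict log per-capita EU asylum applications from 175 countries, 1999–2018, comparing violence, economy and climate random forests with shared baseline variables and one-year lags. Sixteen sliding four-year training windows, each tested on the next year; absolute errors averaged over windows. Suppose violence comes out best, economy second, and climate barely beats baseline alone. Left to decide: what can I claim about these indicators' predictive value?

Each model is scored on a year it has not seen, using the same baseline variables, so differences in error measure how useful each indicator set is for forecasting one year ahead. The sixteen test years run from 2003 to 2018.

One concern is that the upheaval after 2011 could supply the whole advantage for violence. That would be serious with squared errors on raw counts, where Syria could dominate. Here, logarithms compress surges, absolute errors limit the influence of outliers, and each country is one of 175. As a rough illustration, six heavily affected countries over seven years supply 42 of 2,800 predictions, or 1.5%. Even an improvement of a full log unit on all of them would change the overall error by only 0.015. That could decide a near tie, but not a clear lead. About half the test years also precede the episode's effects, and their models cannot learn from it. Dominance by that episode is therefore unlikely, and the errors already calculated for each window will show how persistent the lead is.

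A second concern is that climate could act slowly, or through economic decline and conflict, while stable climatic differences might already be captured by the baseline. This limits causal interpretation, but does not undermine the forecasting comparison. The climate model is fitted separately, so the violence and economy indicators cannot take its credit, and any useful signal at a one-year lag has a fair chance to appear.

The supportable claim is that, across these countries and years, violence indicators were the most useful of the three sets for predicting next-year log per-capita EU asylum applications, economic indicators came second, and the chosen climate indicators added little beyond the baseline. Each gain should be reported as a reduction in error relative to that baseline. The ranking does not establish causes or address internal displacement and migration under long-term climate change.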